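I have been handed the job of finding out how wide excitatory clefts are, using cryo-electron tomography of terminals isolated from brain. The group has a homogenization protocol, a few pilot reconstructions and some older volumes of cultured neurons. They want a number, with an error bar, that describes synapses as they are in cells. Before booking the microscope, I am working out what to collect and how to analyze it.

Ordinarily I would average every junction that looks well preserved, but that assumes membranes that stay attached also stay the same distance apart. With only an open postsynaptic remnant, a gap of around 31 nm can become around 40 nm, and neither the vesicles nor the density would warn me. A sealed postsynaptic side should keep it within a nanometer or so of normal.

I therefore want both types on the same grids. Spinning the homogenate at 800 g for 10 minutes and keeping the supernatant will give me that. I will follow each postsynaptic outline through the slices and log it as sealed, open or ambiguous before taking any distances. Each type gets its own mean and spread, and each preparation gets an open-minus-sealed value.

I cannot assume the widening will appear, because support for it is slim and terminals returned to saline may behave differently. I will also remeasure our cultures with the same landmarks. If the sealed terminals match them, that is my number. If neither type does, I need to investigate buffers, tissue and settings.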